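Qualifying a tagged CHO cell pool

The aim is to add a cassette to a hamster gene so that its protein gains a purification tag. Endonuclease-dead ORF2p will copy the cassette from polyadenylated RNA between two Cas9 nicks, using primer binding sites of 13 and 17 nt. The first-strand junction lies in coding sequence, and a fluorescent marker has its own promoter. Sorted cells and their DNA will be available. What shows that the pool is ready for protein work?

Likely trouble: Fluorescent cells can carry junction indels that spoil the fusion. At AAVS1 in human HEK293T cells, these lengths leave indels in roughly half of first-strand junction reads despite sorting, while the opposite junction is nearly clean.

Design: Begin with 30 nt for both primer binding sites. At AAVS1, this gives about 80% clean first-strand reads at similar efficiency, whereas 50 nt reduces efficiency. Accuracy depends on the locus, and the effect of length in hamster cells is not established, so check it in your pools.

Check: Sequence each junction separately from independently edited pools. Use generous gel cuts and analysis windows so that altered products survive. Calculate the indel-free fraction at each end, and compare common faulty alleles with the complete RNA template, counting insertions and deletions separately. Confirm the payload with spanning long reads.

If errors remain: Try other guides, which may or may not help, and resequence both ends.

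Decision: Release the pool when both junctions are clean enough for the fusion work and the yield is adequate.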